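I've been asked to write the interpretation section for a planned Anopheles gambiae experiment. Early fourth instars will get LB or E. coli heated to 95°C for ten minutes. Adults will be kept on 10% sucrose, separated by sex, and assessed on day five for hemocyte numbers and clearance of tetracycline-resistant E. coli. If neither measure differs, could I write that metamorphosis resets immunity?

That sentence would use a short-lived exposure to speak for all exposures. When an effect is missing long after treatment, the animal may have lost the response simply because the provocation ended. Our heated bacteria can be broken down and cannot multiply. Both measures depend on that same inoculum, so their agreement wouldn't rescue the claim.

Indeed, it would be wrong. Heat-killed E. coli does next to nothing for adults, but live E. coli or undegradable microspheres lower their loads by about 60–80%, probably because these remain through metamorphosis.

I could conclude only that this preparation failed. I'll propose live, tetracycline-sensitive cells as the main treatment, about 34,000 colony-forming units per larva, with untreated, LB, heated and bead groups for comparison. We should count the challenge on tetracycline and plate unchallenged adults without it to see what persists.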